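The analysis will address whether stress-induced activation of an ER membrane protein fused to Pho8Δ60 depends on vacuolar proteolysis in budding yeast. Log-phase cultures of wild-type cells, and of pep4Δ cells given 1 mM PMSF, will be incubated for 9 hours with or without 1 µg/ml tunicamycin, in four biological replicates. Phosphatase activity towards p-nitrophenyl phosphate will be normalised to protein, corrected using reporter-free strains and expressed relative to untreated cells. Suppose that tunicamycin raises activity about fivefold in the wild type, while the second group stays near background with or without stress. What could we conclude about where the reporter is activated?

Pho8Δ60 is made as an inactive precursor and gains activity when its C-terminal propeptide is removed, normally by Pep4-dependent proteolysis in the vacuole. Lacking its own targeting region, it depends on its fusion partner for delivery. Subtracting reporter-free strains accounts for other phosphatases, so a fivefold rise points to more processed reporter.

The second group combines a deletion with a drug, so PMSF could conceivably be blocking an activating protease elsewhere. To mislead, that enzyme would have to supply most of the stress-induced activity, cleave the propeptide productively and remain almost fully inhibited for nine hours by a compound that hydrolyses fairly quickly in medium. This is unlikely. The obvious alternative, the proteasome, is a threonine protease that is largely insensitive to PMSF. Meanwhile, Pep4 loss alone is expected to prevent most Pho8 maturation, and PMSF chiefly suppresses residual activity of vacuolar serine proteases such as Prb1.

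Tunicamycin could also increase the amount of fusion protein. That might contribute to the size of the rise, but extra precursor would still need processing, so it would not change the inferred location.

The result would therefore support the conclusion that stress-induced activation depends on vacuolar proteolysis and occurs in the vacuole, implying that the reporter is delivered there from the ER. It would not identify the delivery route or show that ER is taken up selectively.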